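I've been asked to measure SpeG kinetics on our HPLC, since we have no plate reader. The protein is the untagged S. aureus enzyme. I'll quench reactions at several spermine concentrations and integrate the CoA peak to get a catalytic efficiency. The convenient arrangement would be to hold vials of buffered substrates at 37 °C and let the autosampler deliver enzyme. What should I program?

The constants are set in the vial, before the column sees anything. Against that warm, enzyme-last approach, polyamine pre-incubation together with detergent, cooling, less enzyme and more acetyl-CoA raises apparent efficiency more than a thousandfold and makes spermine curves hyperbolic.

So I'll freeze enzyme with 4 mM spermine, keep 0.4 mM in the working stock and include 0.01% Triton X-100 in the buffer. The autosampler will deliver acetyl-CoA last, to 1 mM, with about 1 nM monomer reacting for five minutes at 22 °C.

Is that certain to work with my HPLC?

No. Those amounts come from a colorimetric assay, so I must confirm that my CoA peaks are measurable and grow linearly with time. Low spermine can still run down, in which case I'll first try less enzyme or time.

Which change produces the gain is also unsettled. Before crediting or skipping pre-incubation, I need matched vials of enzyme stored without polyamine. I'll program the full combination plus those controls, and report the conditions and delivery order.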